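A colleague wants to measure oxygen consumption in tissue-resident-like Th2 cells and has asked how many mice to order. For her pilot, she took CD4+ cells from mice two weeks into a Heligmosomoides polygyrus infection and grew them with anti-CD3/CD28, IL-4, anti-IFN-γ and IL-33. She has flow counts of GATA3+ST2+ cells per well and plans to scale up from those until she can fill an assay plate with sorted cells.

Th2 cells from infected mice are already primed and need only tissue signals to acquire ST2. Anti-CD3/CD28 lowers both the frequency and number of ST2+ cells, even alongside IL-33, so her pilot will overestimate the mice required. She should repeat it in uncoated wells for five days with 100 U/mL human IL-2 and 25 ng/mL mouse IL-33, dropping anti-CD3/CD28, IL-4 and anti-IFN-γ. TSLP raises yield only together with IL-25. She can then divide the cells her assay needs by the GATA3+ST2+FOXP3− yield per donor, allowing for sorting losses.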